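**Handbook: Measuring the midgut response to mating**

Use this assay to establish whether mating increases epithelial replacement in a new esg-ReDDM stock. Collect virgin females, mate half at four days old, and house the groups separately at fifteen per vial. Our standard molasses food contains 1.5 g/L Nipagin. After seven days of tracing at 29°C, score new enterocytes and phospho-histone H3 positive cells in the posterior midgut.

A quick verdict of "no effect" may mistake stressed virgins for a normal baseline. Their food can turn slimy with microbes, raising renewal enough to conceal the response.

1. Pilot virgins under assay conditions and inspect daily for sticky film, because standard preservative does not always prevent it.
2. If film develops, give both groups about 3 g/L Nipagin with matched solvent, so their diets remain comparable. Verify clean food, survival and laying, since this dose rests only on experience.
3. Flip all vials every one to two days, or sooner if needed, to limit microbial buildup.
4. Log surfaces at each flip, exclude slimy vials by a preset rule, and report losses by group, so results cannot guide exclusions.
5. Examine virgin values first. Full renewal normally takes roughly a month, so extensive replacement within a week suggests stress.
6. If groups look alike, compare original and cleaner conditions, because falling virgin values implicate husbandry.
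7. Use vials as replicates, since vialmates share food. Accept a null only with clean controls and an interval excluding meaningful change.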